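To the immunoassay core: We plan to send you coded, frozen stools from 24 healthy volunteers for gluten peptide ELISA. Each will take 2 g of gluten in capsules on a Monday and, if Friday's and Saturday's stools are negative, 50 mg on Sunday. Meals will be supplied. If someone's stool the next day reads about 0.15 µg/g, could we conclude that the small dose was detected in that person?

Reply: You would be assigning a signal to the later of two inputs that yield the same analyte, on the strength of a quiet spell between them. That works if output declines steadily and stays down. If it comes in bursts, the older input can resurface looking new. Your sample would be one day from the small dose but only seven from the large one, so you could record a detection in someone whose 50 mg left no trace.

Negative stools don't establish washout after 2 g. Peptides can reappear a week or more after the dose, perhaps because gluten lingers in the gut or is patchily distributed in stool, and 0.15 µg/g suits either source. We would report that the timing fits the new dose but delayed excretion cannot be excluded.

For an answer in individuals, postpone the second capsule well beyond a week and still require negative stools. We suggest a fortnight, although that interval is untested. Send every bowel movement, and we will homogenise each and test two aliquots. If the dates are fixed, mark these cases indeterminate and give the detection rate twice, counting them first as detected and then as undetected.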